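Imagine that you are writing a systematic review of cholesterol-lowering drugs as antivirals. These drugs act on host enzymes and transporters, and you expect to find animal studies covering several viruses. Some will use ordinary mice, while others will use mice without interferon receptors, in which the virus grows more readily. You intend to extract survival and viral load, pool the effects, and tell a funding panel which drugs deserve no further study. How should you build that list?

Start by sorting every experiment by the immune status of its animals, and for each failure in a deficient strain, ask whether the drug works in that strain's cells. Do this before you pool anything.

Here is why. Trifluoperazine, another drug that acts on the host, inhibits dengue in wild-type mouse macrophages. In macrophages from AG129 mice, which lack interferon receptors, the same concentration does nothing, and infected AG129 mice gain no survival benefit. If the reason is that the drug needs interferon signaling, those mice could never display its effect. Cholesterol drugs may or may not be affected, but a pooled average would hide it if they were. Nor should a tidy mechanism reassure you, since trifluoperazine has one in cell lines, namely endoplasmic reticulum stress.

So your second step is to look for drug-versus-vehicle data in bone marrow-derived macrophages from both the deficient strain and wild-type mice. You want viral RNA and infectious titer, each strain judged against its own vehicle, and evidence that the cells lived and the virus grew. Where these are missing, ask the authors or recommend the experiment.

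Third, extract drug exposure, and classify each failure. With responsive cells from the deficient strain and adequate exposure, it keeps its full weight. With a response in wild-type cells only, efficacy is unresolved. With no cell comparison, say that the failure has not been checked in this way. Do not turn either of those last two into a success, because the drug might be just as ineffective in a normal host.

Fourth, present intact and deficient models separately, and describe any contrast as a strain difference unless receptor blockade or background-matched knockouts identify its source.

Now write to the panel. List the drugs that failed a fair test, send the unchecked ones for macrophage comparison, and recommend interferon-competent testing for the unresolved ones, beginning with primary human cells for dengue.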